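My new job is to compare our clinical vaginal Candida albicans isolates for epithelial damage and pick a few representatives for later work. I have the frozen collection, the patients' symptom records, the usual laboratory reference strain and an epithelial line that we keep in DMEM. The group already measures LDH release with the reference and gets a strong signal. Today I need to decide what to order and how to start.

That strong signal tells me little about the collection, because the reference is unusually filamentous. Most vaginal isolates hardly make hyphae in serum-free DMEM, and without hyphae and candidalysin I could wrongly label them harmless. So the essential order is phenol red-free RPMI-1640. Serum is no shortcut, since it brings its own LDH and drives even reluctant isolates into hyphal clumps.

I'll starve confluent monolayers overnight in RPMI, then give them 100 µL of fresh medium without serum or phenol red. The yeasts go into another 100 µL of the same, at one per 100 epithelial cells. After 24 hours at 37°C in 5% CO₂, I'll spin gently and assay the supernatant. My score will be 100 × (isolate − uninfected)/(reference − uninfected), and scores around 10–30% shouldn't alarm me.

This approach rests on one cell line, so I'll pilot a few isolates in both media, checking for hyphae and healthy uninfected cells. If only the reference registers, I'll question my conditions first. I'll choose representatives by damage across independent runs, since neither symptoms nor hyphal counts predict it reliably.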